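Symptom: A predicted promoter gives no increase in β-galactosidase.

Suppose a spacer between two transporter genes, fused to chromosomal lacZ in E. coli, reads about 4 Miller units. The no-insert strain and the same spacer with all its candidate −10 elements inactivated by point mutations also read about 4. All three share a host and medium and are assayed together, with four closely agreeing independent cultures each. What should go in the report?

Report that no activity was detected from those elements under these conditions.

A match to the no-insert strain misleads when a fragment's own background lies below that strain's reading, leaving room for a weak promoter to make up the difference. Here the inactivated spacer already supplies that background, and it equals the no-insert value. Either baseline therefore gives the same answer, and disabling the elements takes nothing away from the signal. Subtract the no-insert mean as usual, and enter the spacer as having no detectable activity in this medium.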